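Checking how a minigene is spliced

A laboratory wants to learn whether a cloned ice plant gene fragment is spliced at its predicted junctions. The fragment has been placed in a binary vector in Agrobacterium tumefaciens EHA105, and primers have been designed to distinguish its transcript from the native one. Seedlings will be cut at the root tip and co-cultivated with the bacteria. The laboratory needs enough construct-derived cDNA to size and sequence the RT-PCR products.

Success depends chiefly on extracting RNA from the cotyledons. The cut root seems the natural source, since wounding raises the transformation rate. However, EHA105 gives transient expression mainly in cotyledons, occasionally in hypocotyls, and at no level detectable by GUS staining in roots. Root extracts risk giving no product, and whole seedlings probably dilute the transcript.

1. Induce the bacteria in acidic AB-MES medium with 200 µM acetosyringone. Infect three-day-old seedlings with their root tips removed. Five-day-old seedlings are nearly as good, but week-old seedlings respond poorly.
2. Infect a parallel batch with intron-containing GUS, ideally using the same strain and promoter. Bacteria cannot splice the intron, so staining reports plant expression.
3. Co-cultivate for two days and allow one day of recovery. Stain the parallel seedlings whole to confirm the expressing organ.
4. Weigh spare cotyledon pairs and calculate n = target mass / mass per pair, staying below column capacity. For example, a 40 mg target and pairs weighing 1 mg would require 40 seedlings.
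5. Estimate the contributing seedlings as n × fraction staining × fraction of positives stained in cotyledons. Without local figures, assume about three quarters of n. The share of expressing cells may be much lower.
6. Cut off the cotyledons, blot them and freeze them immediately, leaving out hypocotyls and roots.
7. Run RT-PCR with a plant reference transcript and no-RT and plasmid controls. If only the reference amplifies from the cDNA, consult the stained batch before blaming the minigene.

The organ pattern rests on limited staining evidence, and sensitive RT-PCR might find root expression that staining misses. If splicing must be examined in roots, try A. rhizogenes A4 or A8196 and sample within two days after co-cultivation, verifying this less certain route with intron-containing GUS. Map expression afresh for any other plant, strain or delivery method.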